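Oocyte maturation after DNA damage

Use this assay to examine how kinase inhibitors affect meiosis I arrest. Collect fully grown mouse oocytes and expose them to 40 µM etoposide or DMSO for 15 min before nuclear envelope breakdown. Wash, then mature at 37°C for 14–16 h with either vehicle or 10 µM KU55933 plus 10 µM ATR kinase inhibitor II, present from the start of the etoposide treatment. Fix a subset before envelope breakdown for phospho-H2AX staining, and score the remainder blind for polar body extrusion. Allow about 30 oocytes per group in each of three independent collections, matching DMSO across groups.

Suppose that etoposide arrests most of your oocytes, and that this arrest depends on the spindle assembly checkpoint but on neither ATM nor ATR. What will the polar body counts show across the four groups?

I'll start with the timing. Mouse oocytes usually undergo envelope breakdown within about 1–2 h of release and extrude a polar body at roughly 8–12 h. Scoring at 14–16 h therefore leaves room for a modest delay. Etoposide enters quickly, and although washing removes the drug, the resulting damage can persist into meiosis I and engage the spindle checkpoint.

My main question is whether the inhibitors could fall short, leaving enough kinase activity to sustain arrest. KU55933 at 10 µM is hundreds of times its biochemical half-inhibitory concentration, although ATP competition narrows that margin in cells. Thirty oocytes occupy roughly 8 nL in tens of microlitres or more of medium, so they are unlikely to exhaust either drug. Loss into an oil overlay or a lag in entry is possible, and reduced phospho-H2AX would only confirm early inhibition. But residual activity could conceal a requirement only if one existed. Here the arrest needs neither kinase, so partial and complete inhibition predict the same counts.

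I also wonder whether the inhibitors might disturb maturation themselves. They would have to block a large share of oocytes, or disable the spindle checkpoint, to change the pattern. I have no particular reason to expect either at these doses, and the inhibitor-only group would expose general toxicity.

I therefore expect two high groups and two low groups. As rough illustrations, DMSO alone and DMSO with inhibitors should each give 75–90% extrusion, or about 23–27 of 30 oocytes. Etoposide alone and etoposide with inhibitors should each give perhaps 10–30%, or about 3–9 of 30, with most remaining in meiosis I. The inhibitors should not rescue polar body extrusion, even if they clearly reduce phospho-H2AX staining.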